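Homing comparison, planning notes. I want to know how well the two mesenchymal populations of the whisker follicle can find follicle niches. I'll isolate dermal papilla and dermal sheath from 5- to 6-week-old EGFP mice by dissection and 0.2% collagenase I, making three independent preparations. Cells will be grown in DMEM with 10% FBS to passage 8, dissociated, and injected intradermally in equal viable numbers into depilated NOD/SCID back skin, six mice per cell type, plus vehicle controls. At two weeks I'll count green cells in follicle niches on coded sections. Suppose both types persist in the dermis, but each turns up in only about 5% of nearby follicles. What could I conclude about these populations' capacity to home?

My first thought is that the cells being injected are many doublings removed from the follicle. Dermal papilla cells grown on plastic in serum lose much of their characteristic gene expression and hair-inducing activity within a few passages, and sheath cells also drift towards a generic fibroblast state. Finding and entering a niche depends on chemokine responses and adhesion, which are likely to change too. By passage 8, that could plausibly cut homing severalfold and erase a real difference between the populations. All three preparations would share this history.

Could the cells simply have died or been rejected? Their persistence in the dermis argues against that as the main explanation, but survival doesn't show that they can still find a follicle.

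I could conclude only that passage 8 cells, grown this way, incorporate infrequently and at similar rates in this assay. I couldn't conclude that the native populations home poorly or equally, and 5% probably understates their capacity. I would compare freshly isolated or passage 1 to 2 cells with passage 8 cells from the same preparations, checking markers such as alkaline phosphatase in the papilla cells, and base the population comparison on the earliest cells.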